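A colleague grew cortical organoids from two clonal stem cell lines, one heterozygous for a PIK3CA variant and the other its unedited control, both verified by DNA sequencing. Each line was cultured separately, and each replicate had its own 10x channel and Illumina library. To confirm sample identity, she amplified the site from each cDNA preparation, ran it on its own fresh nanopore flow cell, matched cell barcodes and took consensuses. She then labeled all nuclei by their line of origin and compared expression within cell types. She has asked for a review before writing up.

Her analysis is appropriate. Barcode matching and consensus become risky when mutant and normal nuclei share a cDNA pool and the amplicons must reveal which is which. Mutants can then be greatly overcalled, perhaps because chimeras and tag errors create spurious molecules. Such mosaic samples need a second call set, limited to UMIs seen for the gene in short reads, to establish the carrier cell types.

Here, every library comes from a single verified clone. A read that acquires another nucleus's barcode lands on a nucleus of the same genotype, and the labels come from the cultures in any case. A second call set would change none of them. She can finish in the usual way.

1. She should summarize the consensus alleles per library. The edited line should show both alleles in substantial amounts, and the control should show the reference allele apart from background errors. Anything else warrants checking the sample records and DNA.

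2. She should keep labeling by line. Nuclei from the edited clone remain mutant even when they yield only reference reads or none, because a few transcripts can easily miss one allele.

3. She should apply consistent quality and doublet filters, then annotate cell types across all libraries together. Nuclei need no nanopore coverage to be included.

4. She should sum counts by cell type and replicate, and test the difference between lines with differentiation batch in the model. Independent differentiations are the units of replication, and the tests need correction for multiple comparisons.

5. She should examine cell type proportions separately, so that a change in composition is not mistaken for a change in expression within a type.

Her write-up should acknowledge that one pair of lines cannot fully separate the variant's effect from other clonal differences. An additional clone or a corrected line would address that. The genotype assignments can stand as they are.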